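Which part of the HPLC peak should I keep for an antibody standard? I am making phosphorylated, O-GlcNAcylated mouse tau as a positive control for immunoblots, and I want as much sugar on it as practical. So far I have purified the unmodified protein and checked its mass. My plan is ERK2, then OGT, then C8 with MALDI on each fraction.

Move ERK2 to the end, or probably no part will be richer. C8 enriches glycosylated tau before phosphorylation, but not detectably afterward. Run OGT first, collect narrow fractions, and keep those with the largest mass gain, at 203 Da per sugar. Desalt, reglycosylate and refractionate the rest, then phosphorylate the combined, desalted rich pools. You forgo only a roughly 1.4-fold boost in glycosylation, and the sugar barely affects ERK2's total phosphate addition. Mouse tau may differ slightly, so check both the enrichment and the kinase reaction on a small portion.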